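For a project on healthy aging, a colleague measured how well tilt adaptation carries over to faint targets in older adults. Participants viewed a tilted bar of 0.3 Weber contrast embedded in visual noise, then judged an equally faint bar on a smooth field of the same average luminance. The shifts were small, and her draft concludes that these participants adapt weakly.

Put the test bar in fresh noise with the same statistics as the adaptor's. Switching from noise to a smooth field can shrink the aftereffect despite equal luminance, especially with bars this faint, so weak adaptation does not follow. Cross noise and smooth fields between adaptor and test in each participant, subtracting an unadapted baseline for each test background. If similarity matters, both matching pairings will give larger shifts. Check the psychometric slopes too, in case noise simply makes judgments harder. The evidence is sparse, so establish the size in your own participants.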